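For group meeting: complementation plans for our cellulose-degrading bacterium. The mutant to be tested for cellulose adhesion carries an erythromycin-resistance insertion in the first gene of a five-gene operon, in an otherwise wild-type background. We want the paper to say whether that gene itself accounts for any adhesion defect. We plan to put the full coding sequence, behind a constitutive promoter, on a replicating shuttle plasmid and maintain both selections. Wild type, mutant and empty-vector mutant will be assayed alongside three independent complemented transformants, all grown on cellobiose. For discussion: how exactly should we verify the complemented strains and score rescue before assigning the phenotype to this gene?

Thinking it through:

The insertion may silence the four downstream genes, so the test depends on the plasmid supplying the first gene and nothing else. Antibiotic effects and plasmid burden could alter adhesion, but the empty-vector mutant under both selections largely controls for them. Residual cellobiose could compete for cellulose binding, but washing every strain identically makes that a small concern.

The cloned coding sequence, however, is also a stretch of homology to the chromosome, in a host that is presumably recombination proficient. A double crossover restoring the wild-type locus would remove the cassette, so erythromycin selects against it. A single crossover keeps both resistances. If it falls on the downstream side of the insertion, it places the constitutive promoter and an intact first gene directly ahead of the other four. That could restore the whole operon and mimic rescue by one gene. The empty vector lacks this homology and cannot reveal the problem. Integration may well be uncommon, and three independent transformants help, but they could share it if the plasmid replicates poorly under selection. Recovering plasmid or amplifying the intact gene would not exclude it.

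Rescue is best scored as the fraction of washed cells bound to cellulose, at matched growth phase and density, with cellulose-free blanks and independent cultures. Each transformant should exceed the empty-vector mutant and approach wild type within a margin chosen beforehand.

The plan should proceed with two checks on the cultures actually assayed. First, use PCR with chromosomal flanking primers paired with cassette and vector primers to confirm the original insertion and the absence of integration junctions. Second, measure downstream transcripts, which should remain at empty-vector levels. Full rescue that passes both checks assigns the defect to this gene with good confidence. Rescue accompanied by integration or restored downstream expression leaves the assignment open, while partial or absent rescue with low downstream transcripts suggests a polar contribution.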